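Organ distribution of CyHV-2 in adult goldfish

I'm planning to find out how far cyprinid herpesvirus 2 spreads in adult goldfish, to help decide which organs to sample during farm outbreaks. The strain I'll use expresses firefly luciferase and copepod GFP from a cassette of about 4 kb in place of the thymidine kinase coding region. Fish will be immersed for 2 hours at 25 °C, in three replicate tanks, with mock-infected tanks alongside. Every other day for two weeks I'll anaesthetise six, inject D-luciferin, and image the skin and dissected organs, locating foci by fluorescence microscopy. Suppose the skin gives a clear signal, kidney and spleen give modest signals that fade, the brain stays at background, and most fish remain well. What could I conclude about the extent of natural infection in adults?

Luciferase imaging shows where the reporter virus expresses its genes, so it represents natural infection only if that virus spreads like the wild type. Your cassette replaces thymidine kinase, which helps herpesviruses obtain nucleotides for DNA synthesis. The enzyme is often dispensable in dividing cultured cells but matters more in non-dividing tissue, and its loss commonly attenuates herpesviruses in animals, particularly in the nervous system.

Good skin infection, fading visceral signals, a dark brain and healthy fish are just what an attenuated strain could produce. Adult resistance might produce the same pattern, but mock-infected tanks cannot separate these explanations.

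You could therefore conclude that this recombinant infects skin and reaches kidney and spleen, which gives a minimum estimate of natural spread. You could not conclude that natural infection is mild, transient or absent from the brain, or that skin is the best diagnostic sample. Fading light also does not establish clearance, since latent virus may express little reporter.

Add a group exposed to the parental wild-type strain under the same conditions, and compare survival, histology and viral load by qPCR in skin, gill, kidney, spleen and brain. Checking naturally infected farm fish would also help. Meanwhile, keep kidney and spleen, together with gill, as your main outbreak samples, and do not rule out any organ on these images.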